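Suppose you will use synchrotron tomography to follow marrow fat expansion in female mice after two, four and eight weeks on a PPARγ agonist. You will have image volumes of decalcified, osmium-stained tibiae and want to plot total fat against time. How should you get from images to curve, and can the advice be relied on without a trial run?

**Why not plot every bone with good distal staining?**

Tibiae with a ruptured proximal cortex read low proximally and in total, without detectable distal loss. Including them could flatten a strong response.

**What needs no trial?**

You can rely on inspecting proximal cross-sections blind, whatever the bones' history, and using intact bones. The shortfall's size in your scans needs checking, so compare ruptured with intact bones by region at each time point.

**Which curve should you report?**

Show the all-bone curve for comparison, and draw your conclusions from the intact-bone curve.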